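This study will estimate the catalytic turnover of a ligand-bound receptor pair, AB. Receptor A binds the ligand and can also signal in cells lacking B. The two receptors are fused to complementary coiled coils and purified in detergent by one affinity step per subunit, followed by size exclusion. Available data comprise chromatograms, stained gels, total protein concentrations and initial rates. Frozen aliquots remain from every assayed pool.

Bulk rates arise from all active species in a pool. Because A signals alone, these may include AA, which can survive tethering and all three columns in amounts rivaling a weak AB. Neither peak shape nor the presence of both bands excludes this.

Composition will therefore be established first. We will quantify the molar ratio R of A to B by mass spectrometry and calculate the AB fraction as f = 2/(R + 1), assuming only AA and AB. Cryo-EM counts, taken before discarding classes, will provide an approximate check.

We will assay AA identically and estimate k_AB = [k_obs − (1 − f) × k_AA]/f, where k_obs is turnover per total dimer. Uncertainty in f will be propagated.

This mass balance assumes independent activities, so we will compare it with a homodimer-deficient preparation of measured composition. For EGFR/HER2, replacing EGFR's dimerization arm disrupts homodimers yet retains heterodimer formation and HER2 phosphorylation. Other pairs require their own mutations.

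Without composition data, rates will be attributed only to the preparation. Conclusions will cover tethered complexes in detergent.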